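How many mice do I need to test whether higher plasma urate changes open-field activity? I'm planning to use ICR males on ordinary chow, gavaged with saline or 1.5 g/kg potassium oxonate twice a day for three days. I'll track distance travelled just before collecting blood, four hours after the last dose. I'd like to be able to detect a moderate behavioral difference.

Most people would start by putting the variability of distance travelled into a power calculator. That presumes your groups will differ in urate, and this schedule doesn't measurably lift four-hour plasma urate in chow-fed ICR mice. A behavioral null would tell you little, however many animals you used.

Secure the exposure first. You could give inosine and oxonate together, each at 1.5 g/kg, in fresh saline suspension at 5 mL/kg on your existing schedule. Plasma reaches around 120 µM, the low edge of normal for humans. Tissue levels don't follow, so don't assume a change in the brain. Include saline and both single-compound groups, since inosine could affect activity by itself.

Experience with oral oxonate is mixed across labs, and seven days of it alone does elevate serum urate in Kunming mice, with kidney damage. Run a small pilot of those four groups to see what yours do. Choose oxonate alone if its rise is sufficient, or otherwise the combination once confirmed, and then calculate numbers for your smallest meaningful activity difference.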